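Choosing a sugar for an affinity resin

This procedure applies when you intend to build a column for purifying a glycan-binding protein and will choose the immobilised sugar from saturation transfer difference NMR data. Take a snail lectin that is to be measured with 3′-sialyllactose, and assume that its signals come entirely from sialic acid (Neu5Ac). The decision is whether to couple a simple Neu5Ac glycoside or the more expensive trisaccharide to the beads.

The usual shortcut is to couple whichever residue gives signals, but this can discard a sugar that the protein needs. New Jersey polyomavirus VP1 is the known example. Its galactose contacts amount to nearly a third of the interface with 3′-sialyllactose, yet only Neu5Ac appears in the spectrum, and Neu5Ac methyl glycoside binding is below detection at 2 mM. That requirement is not established for snail lectins or for multivalent surfaces such as beads, so use these steps as the starting point.

1. Measure the parent glycan in deuterated buffer, initially with 27 µM protein and 2 s of saturation. This provides the reference for every later sample.
2. Measure 2-O-methyl-α-Neu5Ac at 2 mM in its own tube. Give this step priority, because it shows whether the cheaper sugar binds without a neighbour.
3. Follow a blank result by adding the parent to that sample. Inactive lectin also gives blanks, so the negative counts only if the parent responds.
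4. Measure a mixture of 3′- and 6′-sialyllactose, each at 1 mM. Their Neu5Ac equatorial H3 signals lie at different shifts, so one spectrum reveals a linkage preference.
5. Repeat any missing isomer on its own, because the two may compete for one site.
6. Log negatives as "not detected" at the concentration used, since a weak interaction can escape the measurement.
7. Select the simple glycoside if it binds alone, or if both isomers bind and a structure places every contact on Neu5Ac. Either outcome supports leaving out the galactose.
8. In all other cases, select the trisaccharide, which preserves the neighbour and its linkage. A disaccharide would need evidence of its own.
9. Couple a small portion of resin first, because binding in solution does not guarantee capture. Scale up once that portion retains the lectin and releases it with free ligand.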